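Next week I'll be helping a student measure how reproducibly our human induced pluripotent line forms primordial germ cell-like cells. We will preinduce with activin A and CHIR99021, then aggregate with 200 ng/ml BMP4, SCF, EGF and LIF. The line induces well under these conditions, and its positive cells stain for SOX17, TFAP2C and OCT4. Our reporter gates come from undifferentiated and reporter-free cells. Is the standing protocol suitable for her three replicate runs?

What aggregate BMP4 does has to be judged in light of the treatment before it. It can suppress germ cell induction after a preinduction containing both BMP4 and a WNT agonist, so poor induction on that schedule would prompt me to try omitting it.

Our preinduction uses activin A and CHIR99021, which makes the aggregate dose the only BMP4 we add. The line also induces well, and the gates are properly set. I'll keep 200 ng/ml and have her run the three replicates exactly as the protocol stands.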